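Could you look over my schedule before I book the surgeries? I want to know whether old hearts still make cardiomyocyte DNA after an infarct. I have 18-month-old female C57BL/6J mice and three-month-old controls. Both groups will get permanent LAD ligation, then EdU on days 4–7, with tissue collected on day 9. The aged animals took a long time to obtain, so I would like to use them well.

Pilot the timing before committing those mice. EdU records only replication soon after injection. Young adult FVB/NJ males peak around days 12–15 after ligation, at just 0.5% or so of border cardiomyocyte nuclei and 2% within the infarct. Week one yields about a tenth of that or less, so both your groups could look unresponsive.

That peak is loosely established, and age, sex or strain could move it. At each age, stagger four-day dosing blocks across three weeks, giving 200 µg intraperitoneally daily and harvesting two days afterward. Then compare peak heights and dates.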